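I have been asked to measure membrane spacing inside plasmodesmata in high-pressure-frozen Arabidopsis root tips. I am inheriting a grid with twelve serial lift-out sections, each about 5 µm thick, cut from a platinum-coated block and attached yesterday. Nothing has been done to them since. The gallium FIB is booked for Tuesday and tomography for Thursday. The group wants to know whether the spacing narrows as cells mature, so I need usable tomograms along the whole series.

My first move must be to cap the section tops with organometallic platinum, before any polishing. About 20 seconds with the grid perpendicular to the injector should do.

The spacing measurements need evenly thin lamellae, because thickness streaks would obscure the membranes. Although the block was coated, slicing exposed new, bare tops. If I simply polished and coated the leading faces, the beam would enter through those tops and probably carve their irregularities into grooves, even at low current. The coating would inherit the flaws and cause curtains.

Once the cap is on, I will polish each face through it at 30 kV and 1 nA, with the grid perpendicular to the beam. Then I will coat the faces for about 60 seconds at the 10° milling angle and thin with decreasing currents to 150–200 nm.

Support for this is qualitative and other labs' results are mixed, so I will check my least valuable section first. Its cap should survive polishing and its face should look smooth. On Thursday, I will look for an unbroken platinum band before collecting tilt series.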